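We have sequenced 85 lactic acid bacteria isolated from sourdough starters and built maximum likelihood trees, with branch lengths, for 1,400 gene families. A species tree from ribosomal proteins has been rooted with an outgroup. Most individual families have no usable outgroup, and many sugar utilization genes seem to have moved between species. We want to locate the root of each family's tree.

Analysis plan

Each tree will first be rooted by minimal ancestor deviation (MAD), which minimizes the root mean square of 2d(a,i)/d(i,j) − 1 over leaf pairs i and j. Here d is path length and a is the pair's ancestor under the candidate root. We will then reconcile it with the species tree and count transfers per leaf.

Families with up to roughly 0.05 transfers per leaf, or 0.1 for nearly error-free trees, will be rerooted by duplication-transfer-loss parsimony. Costs will be loss 1, duplication 2 and transfer 5. Although exchange is common in these bacteria, the default transfer cost of 3 places roots less accurately, and 2 is worse still.

All other families will keep their MAD roots. Frequent transfer and tree error degrade even tuned reconciliation, and heavy transfer drives its roots toward the tips.

As an indirect check, we will divide the smaller root clade's leaf count by the larger's. Across widespread families, this should resemble the species tree's ratio, provided transfers rarely cross its deepest split. Families with strongly unequal rates will be flagged, since these weaken MAD.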